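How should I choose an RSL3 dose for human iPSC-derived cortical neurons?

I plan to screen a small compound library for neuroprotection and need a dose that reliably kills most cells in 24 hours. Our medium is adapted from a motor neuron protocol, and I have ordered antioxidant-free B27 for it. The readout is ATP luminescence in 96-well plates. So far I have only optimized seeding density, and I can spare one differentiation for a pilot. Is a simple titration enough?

Titrate, but first see whether your recipe inherited β-mercaptoethanol (BME), often used near 0.1 mM. It can hide RSL3-induced ferroptosis in motor neurons despite antioxidant-free B27. People leave it in because its familiar job is converting cystine to cysteine, whereas RSL3 hits GPX4 downstream. That logic does not guarantee killing, and you could end up with a flat curve or a greatly inflated dose.

1. Go through every ingredient for thiols and other antioxidants. Prepare treatment medium and drug dilutions without BME.
2. Exchange the old medium gently but thoroughly. Topping up with an equal volume of drug solution leaves half the BME behind.
3. Assign half of your differentiation to BME-free medium and half to the same medium with BME, at equal density. Verify that vehicle-treated neurons tolerate the removal.
4. Expose both sets for 24 hours to RSL3 in twofold steps, from about 2 µM to under 1 nM.
5. Give each medium its own vehicle wells and cell-free blanks. Compute percent viability as 100 × (treated − blank) / (vehicle − blank).
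6. Fit the curves and calculate protection as EC50 with BME / EC50 without BME. If the BME wells never drop to half viability, put the highest dose in the numerator and report a lower bound.
7. Pick your screening dose from the BME-free curve, and screen in that medium.
8. Confirm that 1 µM ferrostatin-1 or liproxstatin-1 rescues the cells and that RSL3 causes BODIPY-C11 oxidation. Use a GFP-free line, since the signals overlap.

If your neurons need BME, expect weaker or absent killing, and do not call survivors intrinsically resistant. You can test dependence without the drug by knocking out GPX4, maintaining the cells in ferrostatin-1, and then withdrawing it.

The evidence for protection is limited, labs disagree, and the mechanism is unsettled. Your paired pilot will show whether it matters in human cortical cells.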